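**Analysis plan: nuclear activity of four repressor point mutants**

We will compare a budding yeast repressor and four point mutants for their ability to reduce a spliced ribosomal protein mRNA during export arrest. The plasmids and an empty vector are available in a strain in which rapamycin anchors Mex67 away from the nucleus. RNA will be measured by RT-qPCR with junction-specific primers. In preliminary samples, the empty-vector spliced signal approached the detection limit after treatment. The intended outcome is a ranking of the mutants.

The loss of signal with empty vector matters most, because that value is the denominator of every comparison. Although anchoring avoids heat, it still traps RNA where the nuclear exosome can degrade it, potentially hiding differences between mutants.

We will therefore delete RRP6 in the anchor-away strain, keeping the parent and untreated cultures as controls. An empty-vector pilot at 15, 30, 60 and 120 minutes will identify the earliest harvest at which old cytoplasmic mRNA is largely gone and enough spliced RNA remains to measure a severalfold fall.

Spliced and unspliced RNA will each be normalised to SCR1. The endpoint is 1 − S(construct)/S(empty vector), using spliced values matched for strain, treatment and time. We will report pretreatment repression alongside it.

Findings from other laboratories are mixed, and applying this approach to anchor-away is an inference. Ranking will proceed only if the deletion raises the blocked control, the unmodified repressor lowers it, and in situ hybridisation confirms retention. If the control stays near the detection limit, absent repression will be reported as uninformative.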